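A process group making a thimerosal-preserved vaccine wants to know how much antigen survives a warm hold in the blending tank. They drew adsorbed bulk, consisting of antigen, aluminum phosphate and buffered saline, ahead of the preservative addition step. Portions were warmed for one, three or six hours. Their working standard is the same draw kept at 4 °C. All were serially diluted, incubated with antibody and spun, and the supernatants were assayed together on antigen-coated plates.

Let x be nominal antigen concentration and f the fraction still native. Native antigen captures antibody, and the uncaptured remainder produces the plate signal. For the standard,

OD = B + (T − B)/(1 + (x/C)^s),

where T and B are the plateaus, s is the slope and C is the midpoint.

A warmed portion behaves like standard at concentration fx. Substituting fx for x leaves T, B and s unchanged and moves the midpoint to C/f. Hence f equals the standard's midpoint divided by the sample's.

This argument assumes that the plate responds alike to both supernatants. It can fail when only the sample contains thimerosal, which remains dissolved through centrifugation and can lower T and alter s. Such a sample needs a separate reference containing the preservative.

Here, however, the material was drawn before thimerosal was added, and the standard has the same composition as every portion. The ordinary single calibration is therefore right. Fit the working standard, share T, B and s across all hold times, inspect residuals as usual, and report 100f.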